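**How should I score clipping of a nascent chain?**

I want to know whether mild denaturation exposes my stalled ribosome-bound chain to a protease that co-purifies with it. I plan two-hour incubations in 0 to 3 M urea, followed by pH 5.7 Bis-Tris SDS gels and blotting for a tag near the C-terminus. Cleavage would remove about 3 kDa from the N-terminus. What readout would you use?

**Best answer**

You would be inferring a small change in size from samples that were treated differently before loading. That works only if the gel forgets the treatment, and SDS doesn't guarantee this. When a protein is joined to something else, its band can move although the protein is unchanged.

Your gel keeps the chain joined to tRNA, and a clipped chain would run slightly low. Unfortunately, intact peptidyl-tRNA can also run low after incubation at intermediate urea concentrations, so you could report cleavage where there is none. The cause is unknown, and the evidence comes from one protein, but the shift requires the tRNA and so probably applies to yours.

Score clipping with the tRNA removed. After incubation, stop the protease, digest part of each sample with RNase A, and run it beside the undigested part, on a gel that resolves 3 kDa at the free chain's size. Intact chains should form a level row. If a lower band persists, exclude incomplete digestion and gel distortion, then test whether adding protease inhibitors from the start prevents it. A dip that vanishes with RNase should not be counted as cleavage.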